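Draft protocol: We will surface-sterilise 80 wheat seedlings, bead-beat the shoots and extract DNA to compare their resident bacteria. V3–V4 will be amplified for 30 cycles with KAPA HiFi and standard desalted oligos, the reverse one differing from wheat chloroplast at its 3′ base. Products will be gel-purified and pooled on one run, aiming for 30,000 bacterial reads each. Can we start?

Comments: Not quite yet. One component creates an obstacle that another is built to clear. A mispaired primer end stalls copying, but an enzyme that checks its work responds to that stall by cutting back to paired sequence and continuing.

Your obstacle is the chloroplast mismatch, which by itself can remove nearly all chloroplast reads. KAPA HiFi can excise it, so wheat could dominate the run and leave the seedlings far short of bacterial depth. Evidence across labs is mixed, with an unexplained exception in grapevine galls, so wheat needs its own check.

1. Reorder the reverse primer with one phosphorothioate bond between its last two bases, or change to non-proofreading Taq.
2. Sequence a few representative extracts with this primer and with conventional 341F/785R.
3. Count chloroplast, mitochondrial and bacterial reads separately. Chloroplast should almost disappear, though mitochondria may remain.
4. If chloroplast persists, recheck the mismatch, protection and enzyme. Otherwise, use the lowest bacterial fraction with the new primer to decide whether 80 samples fit.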